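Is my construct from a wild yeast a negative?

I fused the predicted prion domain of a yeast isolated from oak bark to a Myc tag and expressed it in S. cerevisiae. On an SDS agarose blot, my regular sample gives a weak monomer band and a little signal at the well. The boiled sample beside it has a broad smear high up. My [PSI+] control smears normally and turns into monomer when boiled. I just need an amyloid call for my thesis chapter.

The usual test demands an unheated smear that vanishes on boiling, but it wrongly rejects very resistant amyloids. These can partly withstand boiling SDS, and some only move into the gel afterward.

Read your two lanes as a pair, treating a polymer smear in either as positive even without collapse. Yours therefore supports heat-resistant amyloid, and your melted control shows that the heating was adequate. Put both lanes in the chapter. This pattern has little precedent and cannot prove structure, so also check whether the cellular aggregates bind thioflavin T.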